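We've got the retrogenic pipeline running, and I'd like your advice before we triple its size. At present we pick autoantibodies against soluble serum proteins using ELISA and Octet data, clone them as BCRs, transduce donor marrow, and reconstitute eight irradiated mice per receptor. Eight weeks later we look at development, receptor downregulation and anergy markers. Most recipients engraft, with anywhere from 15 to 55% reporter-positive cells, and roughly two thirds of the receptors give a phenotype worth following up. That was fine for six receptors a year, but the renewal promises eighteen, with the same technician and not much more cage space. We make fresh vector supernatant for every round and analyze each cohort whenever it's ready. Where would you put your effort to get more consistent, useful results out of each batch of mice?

I'd put most effort into screening receptors before they reach mice, since ELISA and Octet sort clones coarsely and may misrank those with similar affinities as BCRs.

1. Express candidates in a BCR-negative, CD79-positive B cell line. At matched surface IgM, titrate monomeric mouse antigen and measure dissociation with excess unlabeled competitor. Choose on occupancy at the antigen's serum concentration, supported by half-life, especially for scarce proteins. Where Octet disagrees, follow the cells. Check signaling to antigen and serum too. Drop poor expressers, but keep some weak responders, which may reveal ignorance.
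2. Freeze large, titered vector lots in single-use aliquots, and aim for consistent transduction around 20 to 30% to limit multiple integrations.
3. Run six cohorts of three receptors, sharing pooled marrow and a nonautoreactive control. Use five recipients per receptor if subsampling your existing data supports it.
4. Fix the harvest at eight weeks, with one panel and bead-calibrated settings. Compare at matched reporter intensity, using each mouse's reporter-negative B cells as an internal reference.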